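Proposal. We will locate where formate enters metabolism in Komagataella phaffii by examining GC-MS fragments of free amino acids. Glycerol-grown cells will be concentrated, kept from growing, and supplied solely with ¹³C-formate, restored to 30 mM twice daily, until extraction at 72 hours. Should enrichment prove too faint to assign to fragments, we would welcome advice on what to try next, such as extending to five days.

Review. Nothing is observed during the first three days, although the molecules being measured are constantly renewed. A faint endpoint can then mean either that little happened or that later events erased it. Immunologists meet this when comparing T cell receptors: a strong receptor's lead is plain at four hours, but can vanish overnight as the weaker response catches up.

Your informative period is also early, although here the signal itself recedes. Extending the run would risk dismissing a real entry route. In resting cells on formate alone, free metabolites generally carry less label at 72 hours than at 24, regardless of top-ups. The likely explanation is starvation, with unlabelled biomass carbon flowing into the pools. Methionine is an exception, so its persistence would not vouch for the others.

I would make the next attempt shorter. Sample at 2 hours for entry points, and take the main harvest near 24 hours, confirming that formate is still disappearing from the medium. Start with serine and methionine fragments lacking the carboxyl carbon, since label confined to that carbon can come from refixed CO₂.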